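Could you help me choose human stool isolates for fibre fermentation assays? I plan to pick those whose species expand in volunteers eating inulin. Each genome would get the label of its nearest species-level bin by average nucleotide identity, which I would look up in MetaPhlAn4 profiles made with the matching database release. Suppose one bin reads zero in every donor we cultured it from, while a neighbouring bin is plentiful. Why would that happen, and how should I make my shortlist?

Most people would recheck database versions, but even matching releases can consistently report one bin's genomes under another's name. The cause is unsettled; markers and whole genomes may favour different neighbours.

Test whether this explains your zeros. Simulate reads from a few random genomes in every bin, and profile each separately, exactly as you do the stool. Keep agreeing labels, rename bins that unanimously return another label, and examine every member of mixed bins. This is workable, though not proven to improve shortlists. Rank your isolates using the labels the profiler returns.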